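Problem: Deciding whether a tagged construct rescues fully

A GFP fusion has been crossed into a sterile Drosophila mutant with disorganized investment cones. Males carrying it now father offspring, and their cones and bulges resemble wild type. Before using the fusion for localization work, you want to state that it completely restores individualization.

Action: Verify the rescue by transmission electron microscopy. Partial rescue can restore breeding and cone travel while leaving many cysts unindividualized. Sparse evidence from mutants suggests that even half could go unnoticed. Cross-section testes from several rescued and wild-type males aged two to four days. In mature cysts, recognized by central position and dense major mitochondrial derivatives, tally axonemes sharing a membrane separately from enclosed spermatids retaining excess cytoplasm. Claim complete rescue only if the fraction of cysts per male with each fault matches wild type within a tolerance chosen beforehand.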